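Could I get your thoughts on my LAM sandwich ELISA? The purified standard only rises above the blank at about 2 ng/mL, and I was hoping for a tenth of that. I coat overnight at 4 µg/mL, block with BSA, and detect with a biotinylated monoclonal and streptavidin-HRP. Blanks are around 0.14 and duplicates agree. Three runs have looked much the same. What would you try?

My best bet is that you need more signal from the detection step. With reproducible runs and a reasonable blank, titration may buy you a few fold, although tenfold could take amplification, antigen pretreatment or a better antibody pair.

I'd work through these in order:

- The detection reagents may be limiting. Try the biotinylated antibody at 0.25, 0.5, 1 and 2 µg/mL, and compare your conjugate with streptavidin poly-HRP at roughly 50 to 200 ng/mL. Poly-HRP is the single change most likely to give a large gain. Develop with a sensitive TMB for 20 to 30 minutes.
- Capture may be incomplete at low concentrations. Incubate the standard for two hours with shaking at about 500 rpm, or overnight at 4 °C. Your coating concentration is probably adequate on a high-binding plate.
- Epitopes may be masked. If your antibodies bind arabinan termini, as CS35 and A194-01 do, deacylating LAM may gain you severalfold, probably by removing obstructing succinate esters. Try 0.25 N NaOH, starting with two hours at 37 °C, then neutralise, desalt and compare detection limits with untreated LAM. Samples would need the same treatment, and the benefit in urine or serum is uncertain. Base also strips the anchor's fatty acids, so avoid it when coating LAM directly.
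- The antibodies may not suit the standard. LAM caps differ between species, so an antibody that needs M. tuberculosis mannose caps will see M. smegmatis LAM poorly. Check the source, and try reversing the pair if you use two different clones.
- The standard may be weaker than labelled. Compare a fresh vial, mixed thoroughly and diluted just before use in buffer containing BSA and 0.05% Tween 20.

For the next run, test the four detector concentrations against both conjugates, each with 0, 0.2, 0.6 and 2 ng/mL LAM in triplicate. That fills one plate. Choose the condition that best separates 0.2 ng/mL from its own blank, then confirm it against the mean plus three standard deviations of about 16 blanks. If poly-HRP raises the background, use five or six washes with 30 second soaks and try a biotin-free casein blocker. Avoid milk, which contains biotin.

If these changes barely move the limit, affinity is probably the constraint. I'd then change the capture antibody, or concentrate samples five to tenfold with 3 kDa centrifugal filters, checking recovery with LAM spiked into your actual sample matrix.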